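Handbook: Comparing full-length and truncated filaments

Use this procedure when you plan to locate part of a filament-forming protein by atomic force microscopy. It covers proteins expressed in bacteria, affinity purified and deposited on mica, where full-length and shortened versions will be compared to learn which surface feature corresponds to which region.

1. Record a lost feature as dependent on the missing region, because truncation removes cargo too. One yeast septin complex from E. coli, scanned in high salt, has deletion-sensitive dots that are likely host lipid.
2. Extract equal amounts of both versions with chloroform and methanol, since purification may leave lipid or detergent behind.
3. Also extract a sample spiked with at most the features' estimated lipid content, to establish sensitivity.
4. Run thin-layer chromatography with a buffer blank and phospholipid and detergent standards, so spots can be identified.
5. Favour protein if only the spike shows. If either contaminant appears, withhold the assignment.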